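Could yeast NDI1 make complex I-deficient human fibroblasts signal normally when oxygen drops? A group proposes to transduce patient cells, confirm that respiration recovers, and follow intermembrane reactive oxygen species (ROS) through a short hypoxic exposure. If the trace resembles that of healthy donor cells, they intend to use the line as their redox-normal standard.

Begin with what generates each measurement. Respiration reflects electron flow, and a targeted probe reflects oxidation in its own compartment. Neither proposed measurement therefore determines what the matrix does.

That gap matters in practice. In complex I-deficient mouse glomus cells, NDI1 restores the hypoxic intermembrane rise while changing the matrix fall into a rise, perhaps because reduced ubiquinone builds up and slows or reverses the enzyme. Fibroblasts need not follow either pattern, so their matrix requires its own probe.

Oxidation shifts roGFP excitation toward shorter wavelengths. Target it to the matrix, omit other GFP reporters, and calculate R = F400/F484, the ratio of fluorescence excited at those wavelengths in nanometers. Record baseline, hypoxia and recovery, then confirm responsiveness with 0.1 mM hydrogen peroxide. A positive R(hypoxia) − R(baseline) means oxidation.

Isolating the enzyme's effect requires patient cells with and without it. Defining normal requires donor cells without it, since the glomus reversal also occurs with intact complex I.

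If the matrix responses match, keep the intermembrane readout for this protocol. If respiration recovers but they differ, record both compartments and label the line functionally rescued with altered matrix redox signaling.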